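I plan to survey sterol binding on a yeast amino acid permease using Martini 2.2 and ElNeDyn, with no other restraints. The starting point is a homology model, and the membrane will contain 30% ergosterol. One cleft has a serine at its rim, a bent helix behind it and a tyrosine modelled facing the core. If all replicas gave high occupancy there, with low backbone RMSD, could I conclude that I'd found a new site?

You would have a candidate. Your evidence of structural soundness concerns one layer of the model, and your result comes from another that is free to move. In that arrangement, a surface can remodel itself consistently while every reported diagnostic stays healthy.

Low RMSD mostly tells you that the network is holding the backbone. It says little about the tyrosine, which could turn outward and give ergosterol a ledge to rest on. You would then be announcing a site that the model had made. Flips of this sort considerably affect cholesterol binding in monoamine transporters, but their frequency elsewhere is unknown, and they could weaken binding as well as strengthen it.

Before making the claim, compare the cleft's bulky side chains with their atomistic starting orientations, and calculate occupancy separately for inward and outward frames. Strong binding in plenty of inward frames would show that the site doesn't depend on a flip. If binding appears only in outward frames, find out whether that orientation is artificial. A homology model alone is weak evidence, so consult experimental structures of relatives and run an atomistic simulation. If the ring is mobile there too, leave it free. If both keep it inward, rerun from that orientation with an internal distance or dihedral restrained for the whole of production, and claim the site only if it survives.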